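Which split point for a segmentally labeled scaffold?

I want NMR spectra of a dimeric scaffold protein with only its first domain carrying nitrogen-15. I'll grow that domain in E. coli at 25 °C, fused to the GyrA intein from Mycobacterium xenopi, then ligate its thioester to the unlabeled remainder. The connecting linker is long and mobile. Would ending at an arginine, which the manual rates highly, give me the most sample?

Pilot several junctions in unlabeled medium first, including glycine alongside the native residue, and check intact fusion on a gel at harvest. In flexible linkers, Arg, Lys and Gln junctions often lose about half inside the cells, whatever the manual's rating, while supposedly poor Gly gives good fragment yields. That comes from one protein and may reflect position rather than residue. Labs also report differing outcomes, so your own constructs must settle it. Release each fragment, ligate at matched concentrations, and spend your isotope on whichever gives the most functional scaffold per liter.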